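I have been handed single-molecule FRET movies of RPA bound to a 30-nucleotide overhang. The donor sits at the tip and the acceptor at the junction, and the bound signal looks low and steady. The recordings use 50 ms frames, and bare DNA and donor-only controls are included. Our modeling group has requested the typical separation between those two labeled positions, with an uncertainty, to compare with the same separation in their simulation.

A quiet, low signal from this design makes me pause when someone wants to conclude that an overhang never loops. The tip can approach a part of the duplex away from the acceptor, and an acceptor moved a few base pairs may reveal much larger excursions. For that claim, I would compare the junction with positions about four and eight base pairs inside.

Here the requested quantity is the separation of the two labeled positions. The dyes already sit at both ends of that distance. Wherever else the tip goes, its distance from the junction is what they report, and another acceptor position would measure something the modelers have not requested. I will use the existing construct.

First I will select single molecules with both dyes active and cut each trace before bleaching. I will subtract background and correct for donor leakage, direct acceptor excitation, and differences in detection efficiency and quantum yield. These corrections matter especially at low FRET, where a little leakage can pass for real transfer. The donor-only control will help me keep inactive acceptors out of the low peak.

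Next I will use the bare DNA recording to identify the bound population, check individual traces for drift or multiple levels, and estimate the bound efficiency and its variation between recordings.

I will then rearrange E = 1/[1 + (r/R0)^6] to get r = R0(1/E − 1)^(1/6), where R0 is the Förster radius. For illustration, E = 0.2 and R0 = 5.4 nm give about 6.8 nm. My uncertainty must cover the corrections, R0, dye orientation, and the linkers. If the efficiency is indistinguishable from zero, I will give only a lower bound.

Finally, I will report this as an apparent dye separation averaged over 50 ms frames. The modelers should calculate efficiencies from their simulated dye positions and average those, since faster motion is averaged in my measurement too.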